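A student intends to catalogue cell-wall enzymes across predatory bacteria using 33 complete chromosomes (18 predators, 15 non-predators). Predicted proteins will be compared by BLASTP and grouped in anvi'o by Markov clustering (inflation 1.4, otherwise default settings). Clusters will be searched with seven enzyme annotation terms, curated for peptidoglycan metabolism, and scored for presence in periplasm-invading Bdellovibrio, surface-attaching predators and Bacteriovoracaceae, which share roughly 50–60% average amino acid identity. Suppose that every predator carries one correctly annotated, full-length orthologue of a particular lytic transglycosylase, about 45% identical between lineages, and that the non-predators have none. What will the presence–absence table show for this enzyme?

I need to start with what a cell in this table records. It says that a genome contributed a protein to a particular sequence cluster, so a zero could mean either that the enzyme is missing or that it landed in another cluster.

Would these orthologues stay together? BLASTP should easily find full-length matches at 45% identity, and an inflation of 1.4 favours broad clusters. But anvi'o filters the matches before Markov clustering. Its default minbit threshold of 0.5 requires the bit score between two proteins to reach half of the smaller self-score. At 45% identity, I'd roughly estimate a ratio of 0.35 to 0.45, since conservative substitutions add a little while other mismatches and gaps subtract. Most or all links between lineages would therefore be discarded, and low inflation cannot join groups with no connections. An intermediate sequence could bridge them, but I wouldn't count on one. Closer relatives within each lineage should still cluster.

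Could annotation hide the enzyme too? Here every copy is correctly annotated and the chromosomes are complete, so the search should retrieve all the separate clusters. Read individually, though, each would look just as it would if the other lineages truly lacked the enzyme. Merging by name alone would also be unsafe, because other lytic transglycosylases can share that annotation.

I therefore expect several lineage-restricted rows, roughly three and possibly more, each apparently absent from the other predators and correctly absent from all 15 non-predators. A single row present in all 18 predators is unlikely, so a shared enzyme would look like several lineage-specific ones. I'd have the student rerun with minbit near 0.3, check that paralogues haven't merged, and confirm orthology with a profile HMM search and a gene tree before scoring absences.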